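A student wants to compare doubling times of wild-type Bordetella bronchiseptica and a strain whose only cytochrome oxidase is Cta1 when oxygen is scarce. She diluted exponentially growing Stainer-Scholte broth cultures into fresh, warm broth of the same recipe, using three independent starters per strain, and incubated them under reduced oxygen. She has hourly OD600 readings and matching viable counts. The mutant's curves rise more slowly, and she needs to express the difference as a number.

A growth curve reflects both the inoculum's history and the test conditions. History can dominate when the Cta1-only strain moves directly from blood agar into defined broth, where it may fail unless first grown on a solid version of that broth. These cells were already multiplying in the same liquid medium, so that obstacle is absent and the standard calculation applies.

During exponential growth, new cells appear in proportion to those present, giving dN/dt = μN. Integration gives ln N(t) = ln N(0) + μt. Within the photometer's linear range, blank-corrected OD600 is approximately proportional to N, so ln OD600 plotted against time also has slope μ. Setting N(t) = 2N(0) gives a doubling time of ln(2)/μ.

She should subtract the blank, fit the straight portion of each logarithmic curve, and confirm that viable counts rise in step. She can then report each strain's mean doubling time and its spread across starters. A consistently longer time in the mutant indicates slower growth at that oxygen level, and no additional plating step is needed.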